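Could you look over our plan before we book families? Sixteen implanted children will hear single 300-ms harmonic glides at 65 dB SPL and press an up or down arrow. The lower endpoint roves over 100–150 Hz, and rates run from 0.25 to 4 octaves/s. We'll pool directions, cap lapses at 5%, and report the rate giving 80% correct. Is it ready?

Your sounds vary in two ways, while the response records only one. Whenever an unscored attribute can drive a reading, differences in it get attributed to the scored one. In balls of tumour cells, for example, total fluorescence from a dye associated with stress actually follows how much living tissue remains.

Your arrow presses will partly follow overall pitch. Listeners favour "up" for high sounds and "down" for low ones, and roving doesn't stop them. Expect each direction's accuracy to swing by roughly 20 points across your rove. Steep falls reach above it and can sound "up", so pooling would hide the pattern and suggest poor sensitivity.

Before booking, switch to an odd-one-out trial: a reference, then a copy and a reversal in random order, all between the same two frequencies. Extend the rates to 11 octaves/s, since implanted children average near 2.5 and vary widely. Many also plateau well below perfect, so replace your lapse cap with a prior of 0 ± 30%. Fit rising and falling targets separately, convert the two fitted proportions to z scores, and report the rate at which their sum, d′, reaches 0.77.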